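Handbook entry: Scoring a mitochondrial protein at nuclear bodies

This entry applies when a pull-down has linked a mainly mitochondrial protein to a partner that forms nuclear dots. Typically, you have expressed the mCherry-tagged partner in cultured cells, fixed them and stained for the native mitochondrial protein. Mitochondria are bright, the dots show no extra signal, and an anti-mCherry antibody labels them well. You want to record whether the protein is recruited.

1. Withhold "not recruited". Antibodies can work everywhere except inside puncta, and anti-mCherry tests only penetration, leaving epitope masking possible.
2. Express GFP-tagged target, alone and with the partner. Keep its epitopes, but delete its mitochondrial targeting sequence so it can reach the nucleus.
3. Apply your original anti-target antibody and protocol, since these need validating. Detect in far-red to separate the signals.
4. Inspect partner dots containing GFP, because they certainly hold target. Matching antibody enrichment lets you report "no detectable enrichment" of native protein. Otherwise, or without such dots, record "undetermined".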